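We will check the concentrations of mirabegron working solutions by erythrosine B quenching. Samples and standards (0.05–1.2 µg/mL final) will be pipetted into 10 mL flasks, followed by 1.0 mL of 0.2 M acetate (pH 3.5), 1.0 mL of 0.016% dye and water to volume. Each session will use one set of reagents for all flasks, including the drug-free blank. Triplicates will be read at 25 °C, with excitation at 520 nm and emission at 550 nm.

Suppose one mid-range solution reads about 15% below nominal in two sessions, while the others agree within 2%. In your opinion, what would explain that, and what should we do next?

Let's start with the pattern: one solution is low by the same amount twice, while its neighbours are within 2%. We need a cause that follows that particular solution.

Could buffer pH do it? Erythrosine's ionisation and fluorescence are sensitive to pH around 3.5, so the mechanism is real. But every flask in a session gets the same buffer, so a slightly wrong pH affects the blank, standards and samples together, and calibration absorbs it. With about 20 mM acetate buffer against a few micromolar drug at most, the drug itself can't shift the pH. The suspect solution would need to carry substantial acid, base or solvent that the others lack, and we have no reason to expect that.

What about reagent volumes? A small buffer volume error barely changes the pH. Dye volume matters more, because we measure a difference from a bright blank, and an extra percent or two of dye could look like appreciably less drug. But that error would have to strike the same solution's flasks, in the same direction, in both sessions, while sparing all the others. Their 2% agreement tells us our pipetting is much better than that.

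Could the calibration be bending? Curvature or saturation would affect neighbouring concentrations too, especially towards the ends of the range, so it wouldn't produce an isolated dip in the middle.

The likeliest explanation is that this working solution really contains about 15% less mirabegron than intended, most probably from a dilution error, or possibly from loss during storage. We should check its preparation record, remake it from the stock that gave the good solutions, and read old and new together against the same standards. We expect the new one to be within about 2% of nominal and the old one to stay low. We can then discard the old solution and keep the assay as it is.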